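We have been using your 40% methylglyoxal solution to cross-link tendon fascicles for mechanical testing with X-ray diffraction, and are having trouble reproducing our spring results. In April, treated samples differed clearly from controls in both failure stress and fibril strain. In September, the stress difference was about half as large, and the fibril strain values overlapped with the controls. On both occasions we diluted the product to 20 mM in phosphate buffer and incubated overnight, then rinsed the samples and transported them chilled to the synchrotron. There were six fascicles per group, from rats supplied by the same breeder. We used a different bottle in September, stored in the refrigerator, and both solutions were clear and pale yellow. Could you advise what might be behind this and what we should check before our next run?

The likeliest cause is less active methylglyoxal in the September bottle. Lots vary and the solution can oligomerise during storage without looking different.

- Assay both bottles, if available, by aminoguanidine derivatisation or with glyoxalase I. Dilute freshly according to the result, and send us the lot numbers and opening dates.
- Check the pH after dilution, because the acidic stock can overwhelm weak buffer and slow cross-linking. Use 50 to 100 mM phosphate at pH 7.4, with fixed time and temperature.
- Compare the April and September controls. If they differ, suspect rat age or hydration. Six fascicles also give an imprecise estimate, so pair treatments within several rats.
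- Check both runs' starting D-periods at equal pre-stress. Methylglyoxal can shorten them, raising calculated strain, so weaker treatment could explain the overlap too. If they differ, compare absolute D at yield.

Before travelling, mechanically compare controls with fascicles treated using September and fresh stock. If both respond weakly, extend incubation to 48 hours.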